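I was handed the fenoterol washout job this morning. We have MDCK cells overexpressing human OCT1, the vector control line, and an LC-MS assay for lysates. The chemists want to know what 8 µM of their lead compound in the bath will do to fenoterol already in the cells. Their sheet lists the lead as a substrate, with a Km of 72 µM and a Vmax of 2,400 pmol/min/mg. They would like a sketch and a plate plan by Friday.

External occupancy is 8/(72 + 8), or 10%, which tempts me to sketch marginally faster exchange. But that number tells me nothing about the inner face. A second substrate this dilute can inhibit efflux enough to roughly double retention in two minutes, so my sketch must show that possibility.

First I need the internal exposure. Influx is Vmax × S/(Km + S), or 240 pmol/min/mg. Multiplying by one minute and dividing by an assumed 6 µL/mg of cell water gives up to 40 µM. That might obstruct export, though inhibition from inside remains a hypothesis.

Next I'll test uptake of 2 µM fenoterol with 20 µM lead, and then reverse them, since the interaction may be lopsided. I'll express inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)] and keep out-of-range values. Repeatable negatives would mean enhanced accumulation and provisionally put my treated curve above buffer. I'd confirm them over roughly 0.3 to 50 µM of each compound. Anything above 100% might mean stimulated efflux.

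Even zero inhibition won't clear the lead, so the washout itself gets priority. I'll load for 60 minutes, wash twice, add buffer with or without lead, and report treated-to-buffer fenoterol ratios at 2, 5 and 10 minutes.

I also want wells at zero, 20 and 40 seconds, because a doubling by two minutes would mean equally loaded controls were already at least half empty. Simple exponential decay requires ln(ratio) = (k_buffer − k_treated) × t. If my ratio rises and then flattens, I'll need a different model.

Finally, I'll repeat the washout in vector cells and quantify the lead in the lysates. Any analogues scored negative by counterflow will need direct uptake tests, as efflux inhibition could hide substrates.

I'll tell the chemists that twofold is a thinly supported guide. This pair could speed release or do nothing, and weak expression or substantial passive leak would shrink the effect.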